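Reducing an activity is easier than abolishing it, and biology can often manage on what is left. Fruit flies with a classic "null" allele of the engulfment receptor Draper prune their neurons almost normally, as though another receptor shared the task. But that allele still yields some protein, and a true coding null consistently disrupts pruning. Any incomplete knockout can make a necessary function look optional.

Exercise

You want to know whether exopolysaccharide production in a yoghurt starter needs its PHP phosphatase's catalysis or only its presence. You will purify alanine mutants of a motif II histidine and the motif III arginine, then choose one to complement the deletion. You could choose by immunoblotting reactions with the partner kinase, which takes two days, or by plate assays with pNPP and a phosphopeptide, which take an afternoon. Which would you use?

Solution

The argument will treat a small lesion as a total loss. If enough function survives to do the job, the outcome will seem independent of that function. A mutant picked on plates could be your equivalent of the old Draper allele, with restored polymer in place of normal pruning, and you would propose a scaffolding role that may not exist. Blotting for the mutant protein, as one does in flies, cannot settle this, because yours is meant to be present.

Use the kinase. A mutant at the predicted metal-binding histidine can fail on both artificial substrates and still dephosphorylate its partner about as fully as wild type by the end of an incubation. The arginine mutant is the better candidate, although the evidence covers just one enzyme. Incubate each with phosphorylated kinase for two hours at 37°C and pH 8, with 1 mM manganese chloride, alongside wild-type, EDTA and no-enzyme controls. Divide each phosphotyrosine-to-kinase ratio by the no-enzyme ratio, and complement with a mutant that scores near one.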